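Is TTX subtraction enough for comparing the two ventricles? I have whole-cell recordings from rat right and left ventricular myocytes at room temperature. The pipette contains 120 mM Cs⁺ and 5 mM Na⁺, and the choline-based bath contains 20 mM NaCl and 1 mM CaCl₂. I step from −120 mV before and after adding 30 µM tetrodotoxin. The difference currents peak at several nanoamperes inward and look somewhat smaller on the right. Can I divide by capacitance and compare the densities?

**Best answer:** Yes, the standard analysis suits these recordings.

Internal Cs⁺ becomes a problem when people remove all external Na⁺ to measure the tiny Ca²⁺ current through Na⁺ channels. Cs⁺ passes outward through those channels slightly, and because TTX blocks that flow too, it stays in the difference trace and can cancel the Ca²⁺ signal. That experiment needs an impermeant pipette cation such as N-methyl-D-glucamine.

Your bath contains 20 mM Na⁺, however. You are measuring nanoamperes carried by the channel's preferred ion, and Cs⁺ efflux is negligible beside that peak. Keep your solutions and proceed as follows.

1. Check voltage control in each cell. Multiply peak current by uncompensated series resistance to estimate the error, which should be no more than a few millivolts. Reject recordings with notched traces or an abrupt jump to full activation.
2. Confirm that leak and access resistance stayed steady while TTX washed in. Use recordings made at similar times after break-in, because Na⁺ channel gating drifts during dialysis.
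3. At each voltage, subtract the trace in TTX from the control trace and measure the peak of the difference.
4. Divide that peak by the cell's capacitance to obtain pA/pF.
5. Plot each cell's full current–voltage curve, and look through the curves before averaging by ventricle. This helps you distinguish a smaller current from one that activates at different voltages.
6. Compare the ventricles with an analysis that accounts for several cells coming from the same rat.

Give the first step the most attention, since poor voltage control is the likeliest source of error with currents this large. If the difference survives these checks under identical recording conditions, you can report it as a difference in TTX-sensitive Na⁺ current density.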